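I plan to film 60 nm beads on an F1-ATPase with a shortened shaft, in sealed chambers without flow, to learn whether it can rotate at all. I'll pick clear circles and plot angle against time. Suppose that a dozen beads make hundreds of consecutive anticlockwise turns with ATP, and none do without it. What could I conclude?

Most people would ask whether a current was pushing the beads, but your chambers have no flow.

More interesting is that you choose specimens by appearance, which loses real cases that look unconvincing. That misleads whenever the survivors are taken to represent everyone. With F1, picking circles can discard most rotors and favour slow ones, depressing Vmax despite a normal-looking kinetic fit. Population speeds therefore call for selecting and measuring beads by their directional power spectra, since angle tracking misses turns in noisy traces.

You, however, are asking only whether this construct can turn. You may well overlook many rotors, but no overlooked bead can undo the turns made by another. Go ahead with your circles and angle plots, and show the ATP-free control beside them. That result would support the conclusion that the shortened enzyme is capable of ATP-driven rotation.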